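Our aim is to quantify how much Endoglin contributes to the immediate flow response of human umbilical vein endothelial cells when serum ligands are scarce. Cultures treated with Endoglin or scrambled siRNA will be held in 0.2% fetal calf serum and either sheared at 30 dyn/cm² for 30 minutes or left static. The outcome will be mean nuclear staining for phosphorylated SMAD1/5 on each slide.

The customary brief assay in starved cells falls short when extended to serum-rich culture, since in 20% serum knockdown has no discernible effect at 30 minutes and raises the signal at 24 hours. Our question concerns only the immediate response with scarce ligand, so that flaw does not apply.

We will verify depletion, subtract static from sheared intensity for each siRNA, and compare those differences across independent transfections. The design will proceed unchanged, and a consistently smaller response after knockdown will be read as Endoglin supporting acute signaling in starved cells.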